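Read the result quickly, and you'd say that the growth factor BMP4 only hinders certain rhinoceros stem cells from becoming germ-cell precursors, since leaving it out of the second culture stage improves yield. But they already receive it in the first stage, which may be all they need.

Now take a nutrient-binding protein. Its binding partner should raise its melting temperature, yet sometimes the right compound does nothing, probably because the protein arrives loaded from the cells that made it. Thorough dialysis may bring out the response. In both cases, the supposedly untreated sample may have had its treatment already.

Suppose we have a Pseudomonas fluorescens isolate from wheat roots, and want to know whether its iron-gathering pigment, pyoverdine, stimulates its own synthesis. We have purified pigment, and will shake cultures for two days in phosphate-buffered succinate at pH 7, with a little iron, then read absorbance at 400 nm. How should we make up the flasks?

We are adding something our sample can make, and an input that's already plentiful leaves little room for a response. If our controls run short of iron, they'll fill with pigment, like that preloaded protein. Washing won't help for long, though, because living cells make more. And there's a twist you couldn't get from either analogy: added pyoverdine delivers iron, easing the shortage, so an inducer can look like an inhibitor.

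The iron salt can therefore decide your answer. In Pseudomonas putida, 2 µM ferric chloride induces synthesis, while fresh 2 µM ferrous sulfate can keep it off through two days of shaking, without a chelator. That rests on one strain, so try both salts with our isolate. Put in the pyoverdine first, at zero and 1 to 10 µM, so it can bind iron before it precipitates. Then add freshly dissolved, filtered ferrous sulfate to 2 µM, with ferric flasks alongside. The ferrous control should grow with almost no pigment. If it colours, titrate to the lowest iron concentration that represses it, and test induction there.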